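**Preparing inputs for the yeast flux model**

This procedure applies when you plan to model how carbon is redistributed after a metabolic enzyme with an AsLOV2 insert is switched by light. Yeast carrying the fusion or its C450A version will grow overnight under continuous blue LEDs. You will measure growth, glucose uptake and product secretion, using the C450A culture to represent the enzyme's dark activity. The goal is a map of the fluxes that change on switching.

Flux estimates arise from fitting a network to measured exchange rates, and those rates reflect what the enzyme was doing during growth. An error in the reference culture therefore spreads through the whole map. C450A cannot be taken on trust as that reference: in *E. coli*, AraC with this mutant insert switches off under 16 hours of continuous blue light at about 6 W/m². If long exposure pushes the mutant domain itself into the lit state, a yeast enzyme could be affected too.

1. **Prepare the switchable strain, the C450A strain and a strain with the insert-free enzyme.** The last shows what the lamp does to metabolism when no LOV domain is present.
2. **Split each culture and wrap one flask in foil.** This supplies a real dark sample for every strain. Keep the closures alike, since aeration also alters flux.
3. **Grow the pairs side by side at the intended intensity for the whole run.** A short pilot cannot vouch for an overnight exposure. Check liquid temperatures too, as lamps can warm cultures.
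4. **Calculate a lit-to-wrapped ratio for each rate in each strain.** Use replicate cultures so that you can distinguish a change from ordinary scatter.
5. **Judge the control before fitting anything.** If C450A shifts while the insert-free strain holds steady, reject it as a light-insensitive control. If both shift, investigate general effects of the lamp. Accept the mutant only when its rates stay unchanged, since a responding reference can make real flux changes disappear.
6. **Assign the model inputs.** Each state needs data from the corresponding condition. Fit the lit model to the illuminated switchable strain, and fit the dark model to that same strain grown in foil.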